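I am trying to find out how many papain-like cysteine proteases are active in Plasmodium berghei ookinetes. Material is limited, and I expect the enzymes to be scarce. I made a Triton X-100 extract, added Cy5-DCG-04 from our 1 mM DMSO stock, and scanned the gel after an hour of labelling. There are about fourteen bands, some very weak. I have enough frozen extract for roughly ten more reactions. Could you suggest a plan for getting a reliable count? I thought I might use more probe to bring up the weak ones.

Before spending more extract, hydrolyse the probe to its free acid. Standard Cy5-DCG-04 is an ethyl ester, and in a detergent extract with scarce targets, most of the bands it labels can be nonspecific. Extra probe may strengthen that background, and a competitor will identify it without uncovering anything hidden beneath it. The ester helps the probe enter cells, where esterases remove it, but your extract may do that poorly.

1. Just before labelling, mix 1 µl of your stock with 8 µl of water and 1 µl of 100 mM NaOH. This gives 100 µM probe in 10 mM NaOH and 10% DMSO. Leave it for one hour in the dark at room temperature. Do not go longer, because base can damage the epoxide and dye.
2. Set up four 50 µl reactions with equal protein in 50 mM sodium acetate, pH 5.5, and 2 mM DTT. Preincubate two with 10 µM E-64 for 30 minutes.
3. Add 0.5 µl of hydrolysed probe to one tube with E-64 and one without, giving 1 µM. The buffer will absorb the 0.1 mM NaOH carried over. Give the other pair 1 µM untreated probe.
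4. Label for one hour at room temperature in darkness.
5. Heat in reducing SDS sample buffer, run all four on one gel, and scan for Cy5.

Count only bands that E-64 competes away. The acid should keep these while reducing the others. Evidence for the improvement is qualitative, so the four lanes are your check that it works in ookinetes.

If the competed bands are faint, spend the remaining extract on a time course and choose the best ratio of competed signal to background. If they vanish after hydrolysis, check the probe by mass spectrometry, looking for a loss of 28 Da.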